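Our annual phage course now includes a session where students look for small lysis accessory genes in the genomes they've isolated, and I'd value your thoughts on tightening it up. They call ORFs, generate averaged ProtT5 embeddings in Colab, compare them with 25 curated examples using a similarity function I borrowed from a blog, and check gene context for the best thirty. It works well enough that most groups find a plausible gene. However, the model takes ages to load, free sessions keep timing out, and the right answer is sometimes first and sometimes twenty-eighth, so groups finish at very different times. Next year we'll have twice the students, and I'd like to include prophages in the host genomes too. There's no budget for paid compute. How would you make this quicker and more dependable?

I'd take ProtT5 out of the live session. Collect genomes beforehand, call prophages with geNomad or PHASTEST, and embed ORFs under about 200 codons once, using the half-precision encoder on a free Colab or Kaggle GPU. Students then load saved vectors and search in seconds. For late genomes, small ESM-2 runs on a CPU, with references re-embedded to match.

Check that averaging excludes padding. If the borrowed function uses cosine, also try Manhattan or Euclidean distance on unnormalized vectors. Cosine ignores vector length and can bury relatives as the ORF pool grows, though this may not hold for ProtT5. Score against the nearest curated example, and test changes by holding out each of your 25 along with its close relatives, then ranking it among a full-sized ORF set.

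To even out finishing times, give groups a table of all thirty hits showing distance to the endolysin or holin and predicted membrane helices or lipoboxes. Allow overlapping ORFs, since spanin genes often nest, and keep a solved genome as backup.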